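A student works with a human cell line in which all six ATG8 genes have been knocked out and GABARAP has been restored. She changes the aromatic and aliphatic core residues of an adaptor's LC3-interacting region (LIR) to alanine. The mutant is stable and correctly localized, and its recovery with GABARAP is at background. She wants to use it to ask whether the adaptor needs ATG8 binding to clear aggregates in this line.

**When can such a mutant mislead?** It can lose binding to the tested ATG8 yet keep working through other paralogs. Cells expressing the whole family call for a parallel deletion of the core and its C-terminal flank, with both mutants tested against all six.

**Could that happen here?** No. GABARAP is the only ATG8 in these cells, so her pull-down has already covered every available family member.

**What should she do next?** She should compare aggregate clearance with wild type and her existing mutant, and state the conclusion for this line. A deletion is unnecessary.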